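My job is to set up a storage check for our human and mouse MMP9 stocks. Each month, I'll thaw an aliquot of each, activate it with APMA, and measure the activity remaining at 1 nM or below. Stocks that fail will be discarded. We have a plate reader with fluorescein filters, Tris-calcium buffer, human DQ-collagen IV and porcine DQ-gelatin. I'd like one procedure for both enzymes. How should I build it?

A single procedure means trusting that two species' versions of an enzyme will accept the same substrate. They needn't, even when the textbooks list it under the enzyme's name. And a test for lost activity is useless if a healthy sample already scores zero.

Collagen IV tempts me as the classic MMP9 substrate. But ours is human, and although human MMP9 gives a good signal on it at 1 nM, the mouse enzyme reportedly gives none while remaining active on other substrates. That finding is unexplained and rests on a single report, but I won't hang a discard rule on that pairing. Every mouse aliquot could fail, and I'd blame the freezer.

The two enzymes aren't interchangeable on human collagen IV, so the check will use gelatin, which both cleave. After overnight activation at 37°C, I'll read 25 µg/ml DQ-gelatin for 30 minutes, beginning with 0.25 nM human or 1 nM mouse enzyme. A dilution series at the outset will show where initial rate is proportional to concentration. Each month I'll work in that range, subtract the blank slope, divide by enzyme concentration, and compare each stock with its own starting value on gelatin.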